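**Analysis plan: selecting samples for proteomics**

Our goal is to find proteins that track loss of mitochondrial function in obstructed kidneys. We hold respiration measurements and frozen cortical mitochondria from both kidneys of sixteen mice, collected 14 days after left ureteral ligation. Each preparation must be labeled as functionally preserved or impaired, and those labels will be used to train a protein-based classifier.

Labeling will await a new cohort with concurrent sham-operated mice. Right-kidney mitochondria can be substantially impaired at this stage, so using them as the standard could teach the classifier that injured samples are healthy.

All three kidney groups will be processed together at equal protein concentration. Preparations from either side will be labeled against a prespecified margin around the sham mean, separately for each substrate. Because evidence on contralateral injury is limited, we will report all three group contrasts with confidence intervals, pairing within mice. Existing pairs with matching rates will remain unclassified.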